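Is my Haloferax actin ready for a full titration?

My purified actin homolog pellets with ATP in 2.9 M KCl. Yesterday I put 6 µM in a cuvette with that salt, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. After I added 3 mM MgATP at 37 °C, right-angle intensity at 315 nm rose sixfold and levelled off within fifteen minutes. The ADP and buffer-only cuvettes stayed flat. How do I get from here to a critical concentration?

A number obtained by reading every dilution at fifteen minutes could come out too high, because dilute samples usually assemble more slowly than your pilot. Give them time, and the ordinary titration will serve you well.

The special worry with haloarchaeal actins arises when a protein pellets but gives no optical response to ATP. That calls for trying a crowder, around 17.6% PEG 8000. Your sixfold rise in plain buffer, with flat controls, shows that your polymer is already visible. Leave PEG out, since it could shift the critical concentration (Cc) and crystallize your salt for no benefit.

1. Confirm the stock concentration. A280 is suitable if the protein contains tryptophan, and otherwise you should use BCA.
2. Dilute nucleotide-free protein into yesterday's buffer, covering a wide range from 6 µM downward. You need several points on each side of the bend.
3. Start the tubes with 3 mM MgATP and hold them at 37 °C, keeping your ADP and protein-free controls. Three hours is a reasonable first incubation.
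4. Measure at 90° and 315 nm with fixed instrument settings. Return to a few tubes later, especially those just above the bend, to see that they have stopped changing.
5. Subtract the buffer blank and fit I = b + m·max(0, C − Cc). Here C is total protein, b is the flat baseline and m is the slope of the rising part. If hardly any points lie on the baseline, add lower concentrations.
6. Cross-check by sedimenting a series after three hours at 37 °C with 2.5 mM MgATP. Spin for 30 minutes at about 436,000 × g, plot pelleted against total protein and take the x-intercept. Inactive protein can make the supernatant a poor guide.

Quote both as apparent values, with the salt and temperature, since conditions inside the cell differ from those in your cuvette.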